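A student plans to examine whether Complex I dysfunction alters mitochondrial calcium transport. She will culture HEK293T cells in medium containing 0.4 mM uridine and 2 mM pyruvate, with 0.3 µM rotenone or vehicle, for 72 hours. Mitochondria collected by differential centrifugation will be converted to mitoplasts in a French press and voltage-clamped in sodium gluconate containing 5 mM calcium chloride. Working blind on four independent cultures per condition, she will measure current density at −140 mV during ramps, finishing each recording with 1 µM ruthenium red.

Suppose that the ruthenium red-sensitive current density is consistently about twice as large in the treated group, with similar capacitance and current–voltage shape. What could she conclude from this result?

I first ask what carries this current. In a voltage-clamped mitoplast, the experimenter sets the voltage and solutions, so rotenone's effects on the cell's own membrane potential no longer set the driving force. Inward, ruthenium red-sensitive current in 5 mM calcium should reflect uniporter number, open probability and single-channel conductance. Similar capacitance argues against a membrane area artefact.

Could sodium or leak supply the extra signal? Sodium passes through the uniporter when divalent ions are nearly absent, but millimolar calcium suppresses that, even allowing for binding by gluconate. Leak through damaged membranes should largely disappear in the ruthenium red subtraction, and a contaminating conductance large enough to double the current would probably change the curve's shape. If the uniporter were unchanged, I would expect matching subtracted currents.

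Could rotenone act on the channel directly? Isolation, mitoplast preparation and recording in drug-free solution remove most free drug. Some lipophilic rotenone could linger, but it would have to double channel activity, and nothing here suggests such an action. Rotenone can also disturb microtubules, so I can't strictly exclude another cellular route. Still, Complex I is by far its more potent target and should be strongly inhibited at 0.3 µM, while uridine and pyruvate limit the secondary effects of nucleotide and electron acceptor shortage. Complex I inhibition is the likeliest cause.

She can conclude that 72 hours of rotenone roughly doubles uniporter calcium current per unit of inner membrane, supporting the idea that Complex I dysfunction increases transport capacity. The result does not distinguish more channels from more active channels, or establish greater uptake in intact cells, where the driving force may be lower. Disrupting Complex I genetically would strengthen the attribution, and blotting for uniporter subunits would begin to address the mechanism.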